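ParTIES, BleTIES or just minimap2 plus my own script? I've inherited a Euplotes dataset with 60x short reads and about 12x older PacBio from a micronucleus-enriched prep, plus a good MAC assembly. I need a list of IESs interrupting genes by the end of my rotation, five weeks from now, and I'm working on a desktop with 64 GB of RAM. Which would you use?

I'd use ParTIES. The short reads are your strongest data, and Euplotes IESs are generally TA-bounded, as it expects. Older PacBio at 12x is thin for precise boundaries, especially once MAC contamination takes its share.

1. In week one, install it and test a few hundred MAC contigs with telomeres trimmed. Compare IES-containing and MAC junction reads to estimate your real germline coverage.
2. In week two, run the full set. Assembly is the likely memory bottleneck, so use the read-filtering step or supply MEGAHIT contigs if 64 GB isn't enough.
3. In week three, keep calls whose removal restores the MAC sequence and intersect them with genes using bedtools. Check that the annotation uses genetic code 10 and allows for Euplotes frameshifting, or genes will look truncated.
4. Use the remainder to inspect about thirty calls in IGV, check ten by PCR and write up.

BleTIES is the better choice with deeper long reads, and is worth a supplementary run for long insertions such as Tec elements, which short reads will rarely assemble. List those separately as provisional.

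If ParTIES isn't running after three days, align MEGAHIT contigs to the MAC with minimap2 and script the insertion extraction. Remove reads supporting MAC junctions at candidate sites first, so the assembler doesn't collapse the IES forms.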